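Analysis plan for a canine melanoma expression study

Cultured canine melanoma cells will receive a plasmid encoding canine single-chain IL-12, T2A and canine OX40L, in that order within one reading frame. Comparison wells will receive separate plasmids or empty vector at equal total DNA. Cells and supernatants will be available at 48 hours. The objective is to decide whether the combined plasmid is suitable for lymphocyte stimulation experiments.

Acceptance will require intact-cell OX40L flow cytometry as well as IL-12 ELISA. In B16-F10 mouse melanoma cultures, mouse 4-1BBL following IL-12 and T2A loses almost all surface staining while cytokine secretion persists. OX40L shares its type II membrane orientation, though not necessarily this defect, which ELISA alone would miss.

If both products are low, we will examine transfection. If only OX40L is lost, we will try it first in the frame and reassess expression and function. If both fall within about twofold of separate plasmids, the construct will advance to co-culture.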